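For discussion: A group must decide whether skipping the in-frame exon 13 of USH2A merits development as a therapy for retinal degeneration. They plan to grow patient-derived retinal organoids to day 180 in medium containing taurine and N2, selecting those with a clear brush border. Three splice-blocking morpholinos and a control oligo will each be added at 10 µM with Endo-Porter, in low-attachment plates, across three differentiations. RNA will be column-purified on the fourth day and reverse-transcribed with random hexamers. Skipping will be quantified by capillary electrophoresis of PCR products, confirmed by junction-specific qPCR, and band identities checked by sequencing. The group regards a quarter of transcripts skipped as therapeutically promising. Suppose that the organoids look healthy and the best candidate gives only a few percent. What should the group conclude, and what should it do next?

A few percent is far below a quarter, but I first need to ask whether those figures describe comparable things. The threshold expresses how much skipping might help once a drug reaches photoreceptor nuclei. The measurement combines the exon's willingness to be skipped with how much morpholino reached those nuclei in four days.

Could the assay be hiding substantial skipping? Exon 13 is large, so the skipped product is much shorter and should amplify preferentially, which would tend to exaggerate success. Junction qPCR and sequencing provide further checks, and random hexamers avoid dependence on copying this very long message from its tail. Immaturity also seems an unlikely explanation, since day 180 organoids with brush borders should contain photoreceptors expressing USH2A. Other cell types should dilute the signal little, because they contribute few of these transcripts.

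Delivery is harder to dismiss. Morpholinos are uncharged and enter cells poorly, while Endo-Porter depends on endocytosis and endosomal release. Conditions that work in dividing monolayers need not work in mature, tightly packed photoreceptors, even those near the surface. Healthy organoids are just what I would expect if little oligo had entered. The control oligo cannot reveal this failure, because it should produce no skipping either way. Nor do three candidates provide independent evidence, since they share one delivery method. Transcripts made before treatment may further dilute the effect on day four.

I would conclude that these morpholinos performed poorly under these conditions, and that abandoning exon 13 now risks discarding a workable therapy. Next, I would repeat the test with a morpholino already validated to redirect splicing of a photoreceptor-specific transcript, sampling over several weeks. If that control also fails, I would switch delivery, for example to phosphorothioate methoxyethyl oligos that cells take up unaided. If it works while exon 13 skipping stays low, the evidence would count against these three sequences. I am confident that the present result is inconclusive, but only moderately sure that delivery is the cause.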